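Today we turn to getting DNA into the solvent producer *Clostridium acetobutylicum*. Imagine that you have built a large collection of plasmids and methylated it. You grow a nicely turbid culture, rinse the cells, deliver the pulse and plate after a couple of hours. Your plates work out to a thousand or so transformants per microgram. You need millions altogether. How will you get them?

The number of colonies depends heavily on the state of the cells when you collect them. Early exponential cells seem to accept DNA more readily, so feeding extra plasmid to a dense culture is unlikely to close your gap.

Above all, then, stop growth at OD600 0.2–0.25 instead of 0.8–1.0. The bottle will look thin, which is why you grow five times as much, about 320 mL. Spin it down cold and wash twice in ice-cold anaerobic sucrose-phosphate buffer. Take the cells up in 1.6 mL and bring them to 10% DMSO, in which they reportedly survive freezing.

Pulse 590 µL with at least 10 µg of methylated plasmid in a chilled 4 mm cuvette at 2.0 kV, 25 µF and infinite resistance. Give them four hours or more in warm 2×YTG.

You might gain three orders of magnitude. However, experience across laboratories is uneven, the mechanism is untested, and division during recovery can inflate counts. Try several harvest densities yourselves, holding final cell concentration and recovery constant.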